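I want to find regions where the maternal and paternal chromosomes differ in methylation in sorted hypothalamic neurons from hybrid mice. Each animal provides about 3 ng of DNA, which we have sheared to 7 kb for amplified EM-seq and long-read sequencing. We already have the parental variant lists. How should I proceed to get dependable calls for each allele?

Your calls depend on independent molecules from each allele, so preserve those first. Standard denaturation at 85 °C in 20% formamide yields less long library, probably through heat breakage, and additional cycles only copy the survivors.

After protection and cleanup, combine 6.6 µL of eluate with 13.4 µL formamide (about 67%). Give it 10 minutes at 80 °C, chill at once, and deaminate directly in 100 µL, where APOBEC remains active. The complexity benefit is not firmly established, so count deduplicated molecules per allele before testing each region.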